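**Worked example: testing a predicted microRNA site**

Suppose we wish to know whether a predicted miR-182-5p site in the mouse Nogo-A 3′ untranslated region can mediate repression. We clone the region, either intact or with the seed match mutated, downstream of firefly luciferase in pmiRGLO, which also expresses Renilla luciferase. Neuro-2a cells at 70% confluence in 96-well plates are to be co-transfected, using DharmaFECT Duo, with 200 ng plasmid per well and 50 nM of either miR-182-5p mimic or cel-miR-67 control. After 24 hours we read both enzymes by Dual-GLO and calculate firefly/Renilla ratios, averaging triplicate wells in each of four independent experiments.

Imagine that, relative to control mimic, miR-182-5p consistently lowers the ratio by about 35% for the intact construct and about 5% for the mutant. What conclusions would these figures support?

Let's follow the signal from plasmid to ratio. Both luciferases enter on one plasmid, so differences in delivery and cell number largely cancel. Each gene then makes its own transcript, and only firefly carries the Nogo-A region.

Could the mimic act elsewhere along the way, on a promoter, the firefly coding sequence or the Renilla transcript? It could, but our mutant shares all of those. To explain the result, such an effect would have to lower its ratio by about 35% too, and we see only 5%. Dividing 0.65 by 0.95 leaves roughly 32% repression that depends on the seed match.

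Could the mutation itself change transcript stability? We compare each construct with its own control mimic, so a baseline shift cancels. Both then yield the same enzymes, read with the same chemistry.

We can conclude that miR-182-5p represses the reporter through the Nogo-A 3′ untranslated region and that the predicted site accounts for most or all of the effect, consistent with direct targeting. Because we supplied 50 nM mimic and a reporter, this establishes that the site can function. It does not show that endogenous miR-182-5p regulates native Nogo-A, or distinguish transcript decay from translational repression.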